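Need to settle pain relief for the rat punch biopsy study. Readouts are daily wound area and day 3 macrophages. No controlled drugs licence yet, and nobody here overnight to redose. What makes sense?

I'd use meloxicam once daily, adding bupivacaine at surgery only after a pilot. Neither is a controlled drug, and meloxicam should cover small punch wounds without overnight dosing. Agree the regimen with your vet and get it into the approved protocol.

Give meloxicam at 1 to 2 mg/kg subcutaneously, well away from the wounds, about 30 minutes before surgery, then repeat at 24 and 48 hours. Choose one dose for the whole study and keep the rats hydrated.

In mice, bupivacaine at the wound can slow early closure for days and hide a group difference even when every animal gets it. This varies between labs and may not hold in rats at lower doses, so compare it with saline on both readouts first. Under isoflurane, infiltrate plain 0.25% bupivacaine around the sites, keeping the total within 2 mg/kg, which is 0.2 mL for a 250 g rat. Mark the punches first and inject outside the margin you'll harvest, so the bleb doesn't distort your wounds. Expect a few hours of local relief.

Meloxicam can also alter early inflammation and closure, including your macrophage readout. Give every group the same regimen and report it, although it could still mask a treatment acting through prostaglandins.

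If your hypothesis involves that pathway, or you expect a subtle macrophage change, use paracetamol instead, at roughly 200 mg/kg/day in drinking water or gel, with bupivacaine if it passes your pilot. Paracetamol is much less anti-inflammatory and remains available overnight, but relief is weaker and depends on intake. Introduce it a couple of days beforehand and measure consumption. Also ask whether the facility vet can prescribe and administer extended-release buprenorphine under their own authority. One injection covers about two to three days, and it would be my first choice for these readouts if available, though you'd need to watch for bedding ingestion.

Operate early in the morning so you can check the rats as they recover and any block wears off. Record weight daily and grimace scores morning and evening, with an agreed rescue plan, and log any extra doses. Try the regimen in a few rats first, and don't switch midway when your licence arrives.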